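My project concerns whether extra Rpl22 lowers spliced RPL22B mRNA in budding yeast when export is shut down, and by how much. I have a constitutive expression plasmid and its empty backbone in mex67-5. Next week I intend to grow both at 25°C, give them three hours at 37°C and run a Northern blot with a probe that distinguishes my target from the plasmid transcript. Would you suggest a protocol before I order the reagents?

Move both plasmids into mex67-5 rrp6Δ before doing anything else. With Rrp6 present, the nuclear exosome may consume retained RPL22B mRNA in the backbone control too, concealing the effect of extra Rpl22. Keep wild type and the single mutants alongside.

Next, reconsider the three hours, which can deplete a spliced transcript even in rrp6Δ alone. Heat also briefly represses ribosomal protein genes, so blot backbone samples from 15, 30, 60 and 120 minutes. Use the first time at which old cytoplasmic message should be mostly gone and the spliced band is strong enough to show a severalfold reduction.

Quantify the precursor and mature bands separately against SCR1. Your answer is 1 − S(Rpl22)/S(backbone), where S is the normalised mature band at the same strain, temperature and time. Calculate it before the shift as well, because your plasmid is already active then.

Outcomes vary between laboratories, so test whether the deletion really restores your blocked control and whether Rpl22 then reduces it. Use in situ hybridisation to establish that the RNA is still nuclear.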